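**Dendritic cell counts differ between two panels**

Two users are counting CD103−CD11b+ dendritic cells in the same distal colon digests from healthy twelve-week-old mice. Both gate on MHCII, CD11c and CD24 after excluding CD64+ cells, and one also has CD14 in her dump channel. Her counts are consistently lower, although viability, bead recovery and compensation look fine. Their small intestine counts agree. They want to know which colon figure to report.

Reporting either figure would misstate the number of dendritic cells (DCs). The higher one includes atypical macrophages, which show no CD64, F4/80, CD88 or CX3CR1. The lower one omits those macrophages but also a real CD14+ DC subset. Combined, the two account for something like 30% of the usual colonic gate. They are essentially absent from small intestine, which explains the agreement there.

**Fix:** Move CD14 to its own channel and add CD26. Within the CD64−CD11c+CD24+CD103−CD11b+ gate, plot one against the other, placing boundaries with staining controls. Accept CD14−CD26+ and CD14+CD26+ events as DCs, and record CD14+CD26− events as macrophages. For every mouse, multiply the parent count by the proportion falling in the two DC gates. Neither averaging the old figures nor deducting a fixed percentage replaces this measurement.

**If no sample remains:** Label the higher figure "CD64−CD103−CD11b+ mononuclear phagocytes," note that it probably overstates recovered DCs, and stain more mice.

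**Scope:** Support is limited to one laboratory's steady-state adult mice. Confirm the split by morphology and phagocytosis.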